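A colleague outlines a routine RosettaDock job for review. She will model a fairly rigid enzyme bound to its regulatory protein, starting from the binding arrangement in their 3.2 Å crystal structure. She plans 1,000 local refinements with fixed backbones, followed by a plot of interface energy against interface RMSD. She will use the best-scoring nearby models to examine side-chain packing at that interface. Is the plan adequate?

Yes, the plan is adequate. Missed funnels matter when someone declares an energy function correct because the native beats random-start decoys. That search can overlook deeper competitors, so such a test needs ReplicaDock or ZDOCK.

Her binding mode comes from the crystal, and she is only refining it. A deeper funnel elsewhere on the enzyme would not alter that task, so a global search would add cost without helping. She should run the local refinements as proposed and inspect the packing in the low-energy models near the starting structure.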